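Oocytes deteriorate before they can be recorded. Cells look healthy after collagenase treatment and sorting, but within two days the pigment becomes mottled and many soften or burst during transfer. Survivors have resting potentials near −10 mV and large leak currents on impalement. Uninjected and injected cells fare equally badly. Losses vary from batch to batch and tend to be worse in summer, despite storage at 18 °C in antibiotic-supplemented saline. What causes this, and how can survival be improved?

The likeliest cause is antibiotic-resistant bacteria carried over from the ovary, which fits the mottling and summer losses. In order, I would address:

1. Infection. Wash the ovary and isolated oocytes thoroughly in sterile saline. Add fresh amikacin and ciprofloxacin, about 100 µg/mL each, since Pseudomonas and similar organisms can survive penicillin, streptomycin and gentamicin. Keep cells sparse, change the medium daily and remove dying ones promptly.

2. Overdigestion. Collagenase damage can appear late. Try 1 to 2 mg/mL in calcium-free OR2, checking from 30 minutes and stopping once most cells are free. Rinse five times and return them to calcium-containing saline.

3. Poor donors. Quality often falls in summer. Check that tanks stay near 18 °C and rest new arrivals for several weeks.

To distinguish these, split one ovary into collagenase-treated and manually isolated cells, and keep about 20 of each in your usual or the new antibiotics, one per well. Compare after three days, looking for sharp pigment boundaries and resting potentials of about −30 mV or more negative. Rescue by antibiotics indicates infection, while rescue by manual isolation implicates digestion. Send spent medium for culture and sensitivity testing too.

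If everything dies and cultures are negative, remake the saline (pH 7.4 to 7.6, about 200 mOsm), log the incubator temperature and try commercially prepared oocytes.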